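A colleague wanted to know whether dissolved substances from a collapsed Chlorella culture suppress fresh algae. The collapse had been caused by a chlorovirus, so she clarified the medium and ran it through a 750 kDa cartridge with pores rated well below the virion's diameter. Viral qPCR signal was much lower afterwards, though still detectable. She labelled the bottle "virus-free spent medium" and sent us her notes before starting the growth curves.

The label is premature. Membrane ratings are nominal, and the remaining signal could belong to whole virions. A small share of a heavy load can multiply and destroy a culture, which she would mistake for chemical suppression.

Above all, she should test infectivity. She should give susceptible algae the filtrate, retentate, feed or clean medium, follow survival and use plaque assays to attribute any killing to virus. Until then, the bottle counts as infectious.

To choose a membrane, she can send 10 ml through 750, 500 and 300 kDa successively, concentrating tenfold each time and restoring all fractions to the starting volume. Log10(feed concentration/filtrate concentration) describes removal, but copies per ml multiplied by ml added gives the dose that matters. Similar SYBR Gold particle counts and genome counts would argue against loose DNA, though phages stain too.

She should keep the largest cutoff whose filtrate infects nothing, then verify it on directly filtered medium. Evidence for such passage is thin and comes from another virus, so her own assay must decide.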